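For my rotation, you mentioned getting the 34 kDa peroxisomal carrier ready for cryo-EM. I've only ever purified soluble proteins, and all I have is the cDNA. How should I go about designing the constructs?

Design a small panel, because a 34 kDa carrier needs both good expression and a rigid marker for particle alignment.

Yours is probably an SLC25 carrier, so borrow the nanobody against the loop between helices 4 and 5 of uncoupling protein 1. If your loop is similar in length and poorly conserved, superpose that complex on an AlphaFold model and swap in the roughly 20-residue epitope segment plus supporting residues, keeping helical register without linkers. For mass, give the nanobody TC-Nb4's Fab-contacting framework residues, then add NabFab and its elbow nanobody.

Grafting may not suit every carrier, so also design about six BRIL loop insertions for anti-BRIL Fab, joining helix to helix and shifting each junction by a residue or two. These are backups because the junctions can bend.

Use full-length protein carrying a cleavable GFP and purification tag at either end. Preserve conserved carrier motifs, and trim only disordered tails.

Express small cultures in yeast or HEK293 cells, solubilize in 1% DDM or LMNG with 0.1% CHS, and compare them by fluorescence size exclusion, which needs no purification. Scale up two with symmetric peaks, checking that all partners coelute and ligand binding or transport matches wild type.

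If expression is poor, try orthologs. If both designs fail, switch to nanobody selection.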